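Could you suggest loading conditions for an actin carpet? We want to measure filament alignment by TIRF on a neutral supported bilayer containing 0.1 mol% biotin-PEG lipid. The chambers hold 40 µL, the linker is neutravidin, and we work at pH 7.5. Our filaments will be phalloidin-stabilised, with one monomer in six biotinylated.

The customary choice is plenty of salt to discourage sticking, but anything so abundant can also disturb the assembly it is meant to support. Molar ascorbate, supplied as an electron donor, can dissolve the dye aggregates needed for light-driven hydrogen production, probably by displacing their counterions.

For salt to spoil your carpet, capture would have to depend on charge attraction. That is probably why positive avidin catches so little negative actin at 1 M KCl. You have neutravidin, however, which loads at either 50 mM or 1 M, slightly faster at the latter.

So go ahead at 1 M KCl. Saturate the bilayer with linker, rinse, and add filaments through a cut tip to 10–100 nM actin. Allow ten minutes per addition, repeat until density levels off, and rinse with 200–400 µL of loading buffer.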